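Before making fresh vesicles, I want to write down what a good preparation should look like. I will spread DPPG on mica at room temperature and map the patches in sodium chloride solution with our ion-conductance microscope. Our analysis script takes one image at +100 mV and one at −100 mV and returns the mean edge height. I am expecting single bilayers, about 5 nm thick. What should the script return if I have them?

Above all, I must keep the two heights separate. Their mean will be near 3 nm even for a good bilayer. DPPG and mica carry different charges, which makes height depend on bias, and averaging does not cancel that error. I will reverse and restore the bias, waiting 2–5 minutes each time, to confirm that the change is reversible. Precise thickness would need a stacked step or gentle atomic force microscopy. To recognise single bilayers, I will use the pipette-positive +100 mV image alone and expect 5 nm, give or take about 1 nm.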